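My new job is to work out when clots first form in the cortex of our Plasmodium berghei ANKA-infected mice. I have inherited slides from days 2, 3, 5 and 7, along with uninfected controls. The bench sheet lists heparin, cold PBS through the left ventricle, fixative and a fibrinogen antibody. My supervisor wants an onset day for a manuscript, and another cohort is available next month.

Above all, I need to watch the next cohort alive, without heparin. The first coagula are likely to be drifting or barely attached, so the PBS probably carried them off. My slides, however well controlled, date only the deposits that held on.

I will start on day 2, with uninfected mice alongside. That means giving 100 µL of 1.5 mg/mL green fluorescent fibrinogen intravenously 48 and 24 hours earlier, and marking plasma with 2% Evans blue at 4 mL/kg intraperitoneally. I will thin the skull slowly, with irrigation, and take two-photon stacks at four to six sites, plus 15–45-minute sequences. For each mouse, I will separately log bright travelling aggregates, fixed plugs and dark stretches without flow. A positive day 2 sends me earlier.

The case for washout is thin, so I will flush and stain those same brains and see whether the coagula are missing. The manuscript will give two dates, one for first coagula in superficial cortex and one for deposits that resist perfusion.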